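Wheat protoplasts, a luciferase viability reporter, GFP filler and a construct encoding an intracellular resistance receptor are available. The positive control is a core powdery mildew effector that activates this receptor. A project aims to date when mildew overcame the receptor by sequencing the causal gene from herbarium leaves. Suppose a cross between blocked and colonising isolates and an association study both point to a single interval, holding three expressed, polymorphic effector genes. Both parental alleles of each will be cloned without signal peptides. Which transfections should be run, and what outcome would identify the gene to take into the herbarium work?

A fall in luciferase signal registers fewer living, expressing protoplasts. If the fall requires both receptor and effector, it indicates recognition. The mapping, however, locates whatever makes one isolate colonise while another is blocked. Treating these as the same thing assumes that the interval encodes a recognised effector.

Does it have to? The positive control is a core effector, so the colonising parent presumably carries something that already activates this receptor. Its copy could be altered or silent, but if that explained the difference, the cross and association study should point to that gene. Unless it is one of the three candidates, a serious possibility is that the interval encodes a suppressor of the response. Testing each candidate with the receptor alone would then give six negatives, even with the causal gene among them.

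Suppression can only be seen when there is death to prevent. Each of the six alleles therefore needs testing with receptor plus core effector, as well as with receptor alone. The references are receptor plus GFP, core effector plus GFP, and receptor plus core effector, with luciferase throughout and total DNA equalised by filler.

What else could move the signal? Removing signal peptides is appropriate for an intracellular receptor, and the agreement of two mapping approaches makes a wrong interval unlikely. A candidate could be toxic or alter reporter expression, so each should also be run without receptor against GFP alone. Overwhelming activation could hide partial rescue, so the core effector should be used at a dose giving clear but submaximal death.

Run the recognition and suppression transfections together. Take forward the gene whose colonising allele reproducibly restores luminescence with receptor and core effector, while its blocked allele does so weakly or not at all. The herbarium work would then date the appearance of that suppressing variant. If instead a blocked allele causes receptor-dependent death and its colonising counterpart does not, take that gene and date the loss of recognition.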